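A low egg-allergen reading, with replicates in close agreement, seems to clear a batch of cookies. Yet the antibody test can recover a much smaller share of trace allergen than of abundant allergen, for unknown reasons. Correct it using a heavily dosed cookie, and you understate the content. A conversion earned in one setting can misrepresent another.

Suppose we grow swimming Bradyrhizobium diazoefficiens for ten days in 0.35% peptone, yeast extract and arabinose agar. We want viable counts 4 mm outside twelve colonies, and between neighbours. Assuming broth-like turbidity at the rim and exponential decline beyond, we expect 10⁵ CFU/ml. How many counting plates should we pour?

The budget rests on a conversion made elsewhere, and such conversions make the new material seem like the old. Broth is our heavily dosed cookie, and agar our trace sample, though no mechanism connects them. Thin, hazy agar probably hides many cells, and some appear to swim ahead of the front. Dilutions chosen for 10⁵ could leave every replicate too crowded to count.

Expect about 10⁷ CFU/ml at 4 mm, a hundred times the estimate, and 10⁸ between colonies. Disperse 100 µl of agar in 900 µl of diluent, and plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶. That means fifteen drops per sample, with about 20 colonies each at 10⁻⁴ for the outer site. Run a pilot five days ahead, narrow the range from its counts, and then pour for all twelve.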